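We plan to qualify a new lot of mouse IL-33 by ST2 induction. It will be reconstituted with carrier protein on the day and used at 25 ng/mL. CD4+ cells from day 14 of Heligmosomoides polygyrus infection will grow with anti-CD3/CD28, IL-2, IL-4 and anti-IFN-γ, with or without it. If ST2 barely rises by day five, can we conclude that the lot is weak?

Freeze-thaw damage would be the first suspect, but fresh reconstitution excludes it.

Your assay does, however, place previously primed cells in a background meant for priming. Such inherited ingredients are not necessarily neutral, and if one restrains the response, a good test reagent takes the blame.

For these cells, anti-CD3/CD28 is a known restraint, although how it acts is not understood. It reduces ST2+ frequency and number even with fully active IL-33. A slight rise is therefore what a good lot would give, and you might reject it needlessly.

Test it in uncoated wells with no anti-CD3/CD28, IL-4 or anti-IFN-γ. Give total CD4+ cells 100 U/mL human IL-2, alone or with 25 ng/mL of either the new lot or a trusted one. After five days, active IL-33 should leave roughly half of the IL-4-expressing cells ST2+. Question the new lot if it falls clearly short of the trusted one there.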